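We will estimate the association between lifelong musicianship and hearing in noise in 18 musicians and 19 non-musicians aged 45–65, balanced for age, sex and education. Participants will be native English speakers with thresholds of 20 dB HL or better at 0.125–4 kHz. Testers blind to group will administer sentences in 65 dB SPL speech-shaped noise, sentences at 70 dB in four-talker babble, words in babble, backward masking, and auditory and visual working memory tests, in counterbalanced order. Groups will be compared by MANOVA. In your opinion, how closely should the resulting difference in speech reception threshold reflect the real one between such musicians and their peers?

The measured difference should be a fair estimate of the real one for normal-hearing people of this age, with an uncertainty of roughly 1 dB that comes mainly from the sample size.

I considered whether the groups could differ enough in basic hearing sensitivity to create or hide an effect, since passing a screen does not make audiograms identical. For that to happen, one group would have to miss speech information that the other could hear. Here everyone has thresholds of 20 dB HL or better through 4 kHz, the range carrying most speech information, and testing is at about 65–70 dB. Across that range, the masker sets what is audible, well above anyone's threshold in quiet. Average differences of a few decibels within the normal range should therefore move the speech reception threshold very little. Hearing above 4 kHz may vary more, but it contributes relatively little to these tasks, and balancing age and sex evens out two of its main determinants.

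The rest of the design supports the comparison. Native English and balanced education limit differences in language ability, blind testers limit scoring bias, and counterbalancing spreads practice and fatigue across the tests. Because you are estimating an association, any working memory advantage that helps musicians follow speech is part of the difference you want to measure.

With 18 and 19 participants, the standard error of the difference is about a third of the between-person standard deviation, giving a 95% confidence interval of about ±0.67 standard deviations. Assuming a rough spread of 1–2 dB between listeners, that is ±0.7–1.3 dB. A true advantage of 2 dB would probably be clear, while one of 0.5 dB would usually go unresolved. Report the difference in decibels for each speech threshold, with its confidence interval, alongside the MANOVA.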